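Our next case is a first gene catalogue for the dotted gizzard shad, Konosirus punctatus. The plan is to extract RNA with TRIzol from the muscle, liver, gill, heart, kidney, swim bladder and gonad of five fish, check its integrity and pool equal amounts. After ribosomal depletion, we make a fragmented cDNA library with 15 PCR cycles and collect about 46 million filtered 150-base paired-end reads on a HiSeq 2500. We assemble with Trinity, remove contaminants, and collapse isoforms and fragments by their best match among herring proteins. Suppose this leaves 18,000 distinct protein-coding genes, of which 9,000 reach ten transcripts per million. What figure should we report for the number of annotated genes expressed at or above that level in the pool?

Transcripts per million measures each gene's share of the assigned reads after correcting for length. A count of genes could therefore reflect sequencing effort if genes near the cutoff received too few reads to assemble. With 46 million reads, however, an average-length transcript at ten per million would receive roughly 460. Even if residual ribosomal RNA, introns and other losses left only a fifth of the data useful, about 90 reads would remain, giving severalfold coverage of a 2 kb transcript. An unexpressed gene would receive almost none. Depth limits recovery of much rarer transcripts, but further sequencing should move only borderline genes across this threshold, in both directions.

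Other material could mimic expression. Ribosomal depletion retains unspliced RNA, and TRIzol can carry over genomic DNA. Unspliced RNA still comes from transcribed genes, however, and trace DNA spread across the genome is very unlikely to lift thousands of silent genes to this coverage.

Assembly can also split one gene into many contigs, while annotation can merge close paralogues. Collapsing by herring protein match addresses most of the splitting, and herring is a close enough relative that merging should be modest. Genes without a match fall outside the annotated count being requested.

The figure to report is about 9,000 annotated protein-coding genes at or above ten transcripts per million, out of 18,000 recovered. It describes the seven-tissue pool, with genes defined by their best herring match.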